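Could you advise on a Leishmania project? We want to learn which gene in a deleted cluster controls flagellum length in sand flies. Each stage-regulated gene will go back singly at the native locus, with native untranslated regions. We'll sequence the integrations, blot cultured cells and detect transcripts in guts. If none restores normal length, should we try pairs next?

Most people would suspect faulty integration, but your sequencing covers that. I'm more concerned that your only evidence of expression in the fly comes from partway along the process. An early step can run well while a later one lags. When chemists heat canadine to make berberine, the starting material vanishes long before the product finishes forming, probably because it waits in intermediates.

Counting transcript as protein could likewise overstate what you have made, sending you after partners for a gene that needs none. Even native-locus add-backs with normal protein regulation in culture can make transcript but no detectable protein in flies. Nobody knows why, or how often.

Before building pairs, run wild type, deletion, single add-backs and an intact whole-cluster add-back together. Keep the original gene order and spacing, since a reassembled cluster may not rescue. Stain gut-derived cells for each protein, comparing like stages, with the deletion as background. Call a gene insufficient only if its protein matches the rescuing whole-cluster line in stage, location and level. Missing protein leaves the matter open, because it could be the cause or the result of stalled development.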